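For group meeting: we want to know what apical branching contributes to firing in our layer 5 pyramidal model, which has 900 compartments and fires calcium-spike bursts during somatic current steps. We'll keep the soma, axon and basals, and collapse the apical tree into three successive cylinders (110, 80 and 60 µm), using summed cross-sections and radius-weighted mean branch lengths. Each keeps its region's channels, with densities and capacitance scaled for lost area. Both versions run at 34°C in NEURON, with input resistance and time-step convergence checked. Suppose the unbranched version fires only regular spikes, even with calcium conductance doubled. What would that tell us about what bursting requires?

We would be tempted to say that bursting requires branching, so we should ask what else the collapse changes. Lost membrane could reduce both calcium current and capacitive load, but we scale for area and check input resistance, making that an unlikely explanation. Temperature is identical and the time step is checked, so neither kinetics nor numerical error is a good suspect. We also keep each region's channels, so the ingredients of a calcium spike are still present.

Where those ingredients sit is another matter. Our cylinders add up to 250 µm, whereas the calcium initiation zone in a large layer 5 cell usually lies some 600 µm or more from the soma. Averaging branch lengths lets short side branches shrink the path, and summing cross-sections treats them as parallel conductors, lowering axial resistance. Scaling the membrane restores area without necessarily restoring that resistance. Somatic input resistance could still look right, because it depends heavily on the soma and basals and says little about distal coupling.

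That matters because these bursts rely on partial electrical separation. A backpropagating spike ignites a slower dendritic depolarisation, which survives somatic repolarisation and drives further spikes. Pull the calcium zone too close and the somatic potassium currents can cut it short. Doubling calcium conductance doesn't restore the separation, so a failed rescue would not single out branching.

We would therefore read regular spiking as showing only that this particular reduction loses something bursting needs. Excessive coupling is our leading suspect, though we can't be sure from the lengths alone. Our plan is to add one unbranched version with the original path length to the calcium zone, choosing diameters to match the full model's voltage attenuation in both directions while holding total capacitance and conductances fixed. If bursts return, branching is dispensable in this model. If they don't, we have a much better reason to investigate the branches themselves.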